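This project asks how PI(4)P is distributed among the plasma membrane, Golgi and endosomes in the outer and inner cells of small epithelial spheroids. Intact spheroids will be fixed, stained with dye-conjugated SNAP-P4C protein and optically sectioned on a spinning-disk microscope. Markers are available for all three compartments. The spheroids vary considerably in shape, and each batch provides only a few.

Recombinant P4C can reveal all three pools in a single saponin-permeabilized cell. Assigning some spheroids to digitonin, as antibody staining would demand, would spend scarce material and confound compartment with spheroid. Every specimen will therefore receive the same preparation.

We will add 37°C fixative (4% paraformaldehyde, 0.2% glutaraldehyde), leave it for 20 minutes at room temperature, and quench for 20 minutes with 50 mM ammonium chloride. Chilled spheroids will spend 60 minutes on ice in 500 nM probe, 5% BSA and 0.5% saponin. Three cold washes will precede post-fixation in 2% paraformaldehyde, for 10 minutes each on ice and at room temperature.

Using marker masks and background-corrected means, we will express each cell's Golgi and endosomal signals relative to its plasma membrane. These relative indices will be compared between layers within each spheroid.

Although spheroids can be stained, simultaneous detection rests mainly on qualitative HeLa observations. We will check at each depth that GSK-A1, PI4KIIIβ-IN-10 and PI-273, given separately at 100 nM for 30 minutes, reduce surface, Golgi and endosomal signals respectively.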